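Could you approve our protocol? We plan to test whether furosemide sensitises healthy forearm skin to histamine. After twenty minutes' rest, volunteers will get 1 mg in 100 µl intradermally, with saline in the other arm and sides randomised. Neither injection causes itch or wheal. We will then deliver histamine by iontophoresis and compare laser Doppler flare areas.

Your grounds for treating the injections as neutral are two reactions that need more than a change in blood flow. Indicators like that miss whatever stops short of their extra step. Immunologists who screen T cells for multiplication, for instance, overlook some that kill tumours, possibly because dividing takes additional stimulation.

Your volunteers' vessels could similarly dilate with nothing felt and nothing swollen. You would see a bigger flare after furosemide and report sensitisation where there might be none.

No itch and no wheal does not mean no flare. Expect roughly 3 cm² from saline, while your dose can double that. Groups differ in what they find, so please check before going ahead. Add drug-only and saline-only conditions, with a baseline scan and one every minute for ten minutes, plus scans matching your histamine readings. Deduct that paired difference from the one you get with histamine. If the two are similar, you have not shown sensitisation.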